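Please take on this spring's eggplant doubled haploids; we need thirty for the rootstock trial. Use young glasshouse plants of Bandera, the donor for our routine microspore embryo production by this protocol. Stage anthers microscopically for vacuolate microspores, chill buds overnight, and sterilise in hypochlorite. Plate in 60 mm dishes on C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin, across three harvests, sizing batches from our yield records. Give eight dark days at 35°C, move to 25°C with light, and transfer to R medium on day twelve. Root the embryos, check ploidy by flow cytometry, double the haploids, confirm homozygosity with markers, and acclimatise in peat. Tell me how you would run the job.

Picture us reaching the rootstock trial with too few plants, or with plants that aren't really doubled haploids, and let's trace how that could happen.

The most deceptive route is regeneration from the anther wall. That would give diploid copies of the donor, which flow cytometry cannot distinguish from spontaneously doubled microspore plants. However, we also confirm homozygosity with markers. Bandera is a hybrid, so its heterozygous loci would expose those copies, and the plan already covers this.

Next is a failure to induce embryos. Eggplant's response depends heavily on genotype, which would worry us with an unfamiliar donor, but Bandera already produces embryos for you by this protocol. The 12% sucrose and high growth regulator levels look severe, yet they belong to a short induction phase, alongside the eight dark days at 35°C. Moving to R medium on day twelve limits the exposure that would encourage callus. I see no reason to alter a working combination, including its overnight chill.

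Could we pick the wrong stage, or hit a bad week in the glasshouse? Bud size alone can mislead, but we are examining the microspores directly. Young donors and three harvests further reduce the chance that one poor batch sinks the season.

Finally, we will lose material at rooting, doubling and acclimatisation, so thirty embryos would not give thirty lines. Sizing batches from your own yield records is the right basis for allowing for that. Doubling can leave some shoots with mixed ploidy, but that is an ordinary loss in this work, and nothing here suggests it will be worse than usual.

I would run the job as written, from staging through to acclimatisation in peat. I am fairly confident it will deliver genuine doubled haploids, and the main remaining risk is normal seasonal variation in how quickly we reach thirty.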